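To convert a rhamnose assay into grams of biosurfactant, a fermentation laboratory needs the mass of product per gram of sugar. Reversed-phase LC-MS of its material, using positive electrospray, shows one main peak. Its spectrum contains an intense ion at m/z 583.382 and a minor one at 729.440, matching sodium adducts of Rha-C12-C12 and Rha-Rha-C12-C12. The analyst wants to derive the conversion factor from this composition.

First superimpose the two ion chromatograms, and admit both compounds to the calculation only if each has its own peak. The reason is that separation precedes ionization.

Let M(t) and D(t) be the mono- and di-rhamnolipid concentrations leaving the column. The source can remove rhamnose and apparently also transfer it between molecules. A simple model of the heavier signal is therefore H(t) = aD(t) + bM(t)², where a and b are response coefficients. The squared term reflects an inferred, unproven mechanism.

The first term normally peaks earlier than M. The second peaks exactly with M and survives when D is zero. Thus a weak, coeluting heavier ion need be neither a second product nor the parent. Because sugar loss also produces coelution, confirm identity against resolved mono and di standards, and test whether equally concentrated pure mono-rhamnolipid gives H.

For a true di-rhamnolipid mole fraction x, the factor is (560.8 + 146.1x)/[164.2(1 + x)]. If only mono-rhamnolipid is confirmed, x is zero and the factor is about 3.4. Counting the artifact would understate the yield.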